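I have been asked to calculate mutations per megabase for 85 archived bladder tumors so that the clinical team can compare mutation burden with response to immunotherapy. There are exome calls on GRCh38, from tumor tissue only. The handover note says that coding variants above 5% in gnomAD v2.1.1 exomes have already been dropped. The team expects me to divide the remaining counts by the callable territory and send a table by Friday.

My numerator probably still contains common inherited alleles. That release lacks some entirely, so even a 5% cutoff lets them through, inflating the burden. I will reannotate the normalized, unfiltered calls with current gnomAD exomes, genomes and local panels, dropping anything above 5% in any ancestry-matched source. Blanks will stay unknown, never zero. Removals could rise by tens of percent, but evidence across pipelines is thin, so I will count them under both releases. Rare inherited variants will remain, so I will label the burdens as tumor-only estimates.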